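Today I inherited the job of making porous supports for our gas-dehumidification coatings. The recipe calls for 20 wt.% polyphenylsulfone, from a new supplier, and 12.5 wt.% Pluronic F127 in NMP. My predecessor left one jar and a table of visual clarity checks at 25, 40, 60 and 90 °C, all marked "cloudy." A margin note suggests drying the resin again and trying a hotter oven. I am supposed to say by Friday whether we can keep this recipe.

Every entry in that table is at room temperature or above, and this polymer combination becomes less miscible as it warms. At these loadings I expect two phases from 20 °C to around 200 °C. A hotter oven should not help, and the cloudiness is no proof of moisture. The missing test is a cold one.

I will get any heated degassing out of the way, cool the jar, stir its layers gently together and fill several sealed vials. One stays on the bench and one goes somewhere warm for reference. The others go to about −16 °C, where gelling is acceptable. With no established hold time to follow, I will pull them after a few hours, one night and two nights.

Each must come back only to 20–25 °C, capped against condensation, with no warm bath to hurry it. I am looking for a see-through liquid that flows evenly. It would be metastable, but demixing should be sluggish enough for me to cast immediately on an unheated plate.

The evidence for this is narrow, and our resin grade could shift the boundary. My vials will decide the matter, and timing the return of haze in one will give me a working limit.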